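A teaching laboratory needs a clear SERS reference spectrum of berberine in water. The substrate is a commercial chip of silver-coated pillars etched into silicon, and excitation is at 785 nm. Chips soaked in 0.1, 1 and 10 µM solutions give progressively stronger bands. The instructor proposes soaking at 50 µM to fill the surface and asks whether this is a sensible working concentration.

Extra berberine can be counterproductive when it must itself aggregate a silver colloid. The dose then determines which enhancing clusters form, and in hydroxylamine-reduced silver without salt the signal is best near 1 µM and much poorer at 10 µM and above.

In this class, however, the silver is attached to a chip. Its structure comes from manufacture, and there are no suspended particles for berberine to gather or redisperse. Signal should rise with coverage and then level off, so the instructor's plan is reasonable.

Soak a chip in 50 µM berberine for the same time as the others and follow the supplier's rinsing directions. Collect spectra from several positions at a laser power low enough to leave successive scans unchanged. Subtract the baseline, integrate 1242-1308 cm⁻¹ and average the areas. Run a water-soaked chip to identify substrate bands.

If the average is close to that at 10 µM, the surface is nearly saturated and either solution will serve. If it is clearly higher, adopt 50 µM for the class.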